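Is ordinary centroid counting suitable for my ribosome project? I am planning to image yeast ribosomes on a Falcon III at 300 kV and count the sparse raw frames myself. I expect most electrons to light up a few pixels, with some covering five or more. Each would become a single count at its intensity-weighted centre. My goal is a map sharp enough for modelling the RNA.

Yes, it is. Centroids become a problem when a detector designed for 300 kV is operated at 120–200 kV. There, events of five or more pixels lose high-resolution information, and you would share each one's count equally among its pixels.

You will be using the Falcon III at 300 kV, where large events cost little. In fact, spreading every event at that voltage makes maps slightly worse than centroids do. Threshold your gain-corrected frames, group connected pixels, place each event at its sub-pixel centroid, and carry on to motion correction as planned.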